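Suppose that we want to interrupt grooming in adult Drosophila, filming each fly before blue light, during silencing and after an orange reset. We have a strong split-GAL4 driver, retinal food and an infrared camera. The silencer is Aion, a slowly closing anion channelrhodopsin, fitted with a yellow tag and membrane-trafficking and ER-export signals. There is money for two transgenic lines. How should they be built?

Begin with the fact that the tool has already been improved for delivery, while its production level remains to be chosen. When more of a protein reaches its destination, less needs to be made. Habitually choosing maximum production can then overshoot, and a tool that should be idle until triggered may disturb the system at rest.

Here the added signals improve delivery, the vector sets production, and the first film is supposed to show the resting state. If that film already shows reduced grooming, there is less to suppress, and we will underestimate the neurons' contribution.

In larval nociceptive interneurons, this version of Aion impairs behaviour before any activating light when expressed from 20×UAS, whereas 5×UAS is enough to silence. The reason is unknown. For adult grooming neurons this is only a suspicion, and the two lines can settle it.

Build one in a 5×UAS vector such as pUAST-attB and the other in 20×UAS, both at attP2, leaving out translational boosters such as Syn21. Cross each to the driver, and compare dark-reared, retinal-fed offspring with parental and no-retinal controls before giving any blue light. Start the experiment with the weaker line, and move up only if its silencing is inadequate and both lines groom normally in the dark.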